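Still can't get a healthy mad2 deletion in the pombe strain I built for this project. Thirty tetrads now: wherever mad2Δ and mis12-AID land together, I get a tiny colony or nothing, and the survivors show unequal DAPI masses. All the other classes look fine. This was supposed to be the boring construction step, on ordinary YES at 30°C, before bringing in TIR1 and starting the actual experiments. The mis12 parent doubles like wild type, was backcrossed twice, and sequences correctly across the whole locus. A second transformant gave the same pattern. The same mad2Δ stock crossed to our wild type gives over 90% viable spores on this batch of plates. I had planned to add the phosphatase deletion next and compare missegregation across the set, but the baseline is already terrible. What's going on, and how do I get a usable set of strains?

Your mis12-AID is almost certainly a mild hypomorph even without TIR1. Mad2 buys its weakened kinetochores time to attach, so the parent looks healthy until you remove the checkpoint. I would rebuild the allele and abandon the survivors, which may be aneuploid or suppressed.

1. Most likely the tag impairs Mis12 function. Try a minimal degron with a flexible linker and no extra epitopes, building N-terminal and C-terminal versions in parallel under the native promoter.
2. Alternatively, the tag or replacement 3′ UTR lowers the protein level, which can fall substantially without slowing the parent. Compare protein with untagged Mis12 if you have an antibody against Mis12 itself, or check RNA by RT-qPCR, though that will miss an unstable protein. Low RNA argues for restoring the native UTR without an adjacent marker, which is worth doing in the rebuild anyway.

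Cross each candidate to mad2Δ straight away, and keep those whose doubles match mad2Δ alone for viability and DAPI segregation. Spotting on 10 to 15 µg/ml thiabendazole is a quick prescreen. Retest after adding TIR1, preferably OsTIR1(F74A) with 5-adamantyl-IAA to limit basal degradation, then add the phosphatase deletion. Compare those strains, uninduced, with their untagged equivalents too. A tag can affect each genotype differently, so having it in the whole set does not cancel its effect.

If neither end tolerates tagging, try the degron on another subunit, such as Mis13 or Nnf1. You could also keep your allele and disable the checkpoint acutely with analogue-sensitive Mph1, though that affects biorientation too and needs inhibitor-only controls in both tagged and untagged cells.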